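Human long-chain acyl-CoA synthetase 6 (ACSL6) isoform 2, expressed in E. coli membranes, is roughly tenfold less active per enzyme with a C-terminal S-tag than with an N-terminal hexahistidine tag at 5 μM oleate, and can look inactive. Tagging the C-terminus to avoid the predicted N-terminal transmembrane segment can therefore cost you most of the activity you want to measure. Results differ between labs, so check the effect in your own system.

One possible explanation, not directly tested, is that added residues hinder the movement of the small C-terminal domain that completes the catalytic site. Alternatively, this particular fusion may misfold or aggregate in E. coli, in which case other tags or hosts could be fine.

Whichever is right, use an N-terminal hexahistidine tag for this enzyme. Place a stop codon immediately after the last native residue so that the vector adds nothing. Keep the protein full length, because removing about 40 N-terminal residues changes its kinetics. An N-terminal tag is not established to give native activity, so include an untagged enzyme as your reference. Express each construct separately, because S-tagged isoform 2 suppresses the co-expressed N-tagged form. Keep Triton X-100 below 0.1 mM, because about 1 mM halves activity. Subtract the empty-vector rate, then divide by the amount of ACSL protein, measured with the same anti-ACSL antibody for every construct.

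To check your system, express untagged, N-tagged and C-tagged versions using your intended tag and one vector. Measure initial rates per enzyme at 5 μM and saturating oleate in three independent membrane preparations. The untagged rate must clearly exceed the empty-vector rate. If all three versions match, use either position. If only one tagged form matches the untagged one, use that form. If neither does, report the untagged values. This shows whether your tag alters activity, but not why.

The tenfold difference could reflect the tag's identity as well as its position. How much activity is lost, if any, is not established for FLAG or other tags, other active ACSLs or mammalian cells. Nor is it established whether Km, Vmax or both change, so remeasure doubtful values instead of multiplying them by ten. ACSL6 isoform 3 is inactive with either tag, so moving the tag does not rescue it.

A C-terminal tag remains the right choice if it already matches the untagged enzyme in your host and assay, or if it only confirms full-length expression on a denaturing blot of samples not used for activity. Otherwise, when you need ACSL6 kinetics, tag the N-terminus, leave the C-terminus native and compare with the untagged enzyme before reporting values as native.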